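An antibody assay for the blood protein ANGPTL3 may be used to estimate how much is available to inhibit endothelial lipase. Inhibition takes a three-chain assembly, but ordinary assays also count single chains, which appear to be inactive and to predominate in serum. When a test admits more than its target, the answer runs high. Apply this to the following problem.

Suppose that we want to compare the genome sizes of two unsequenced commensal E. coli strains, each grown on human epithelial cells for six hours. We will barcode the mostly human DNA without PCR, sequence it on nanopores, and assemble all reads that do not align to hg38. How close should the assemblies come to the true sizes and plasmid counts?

The entry rule is again broader than the thing being measured, so intruders will be credited to the target. The parts match as follows.

- All detected ANGPTL3 corresponds to all unaligned reads.
- Active assemblies correspond to bacterial reads.
- Single chains correspond to leftover human repeats and, probably, poor reads.
- An assay selective for multichain forms corresponds to a test for a bacterial mark.

Expect exaggerated bacterial depth. Assembly adds a hazard that the analogy cannot predict, since repeats can become false plasmids and the unfiltered pool can yield tangled contigs. One strain could seem to have extra DNA that is actually human.

The point to learn is that a read can miss the host reference without being bacterial. Also select for Dam methylation, which is present in E. coli, absent from mammals and readable without a bacterial reference. Basecall for 6-methyladenine, and try keeping non-host reads with at least three confidently called Dam sites, half or more methylated. Assemble these, and before adding any plasmid to a genome's size, confirm that it is methylated and matches no human repeat.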